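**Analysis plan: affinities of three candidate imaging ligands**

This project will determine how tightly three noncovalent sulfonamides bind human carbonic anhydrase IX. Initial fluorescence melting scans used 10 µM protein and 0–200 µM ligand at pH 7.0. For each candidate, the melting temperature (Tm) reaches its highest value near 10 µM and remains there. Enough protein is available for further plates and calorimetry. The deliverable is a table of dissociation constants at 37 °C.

**Rationale.** Equilibrium predicts that Tm will continue rising past saturation. A plateau at one equivalent may reflect dissociation too slow for the heating rate. Including it could overestimate Kd around tenfold, so our primary estimates will be anchored at stoichiometry.

1. **Data collection.** We will quantify active protein and sample densely from 0.5 to 2 equivalents, retaining high doses to establish the shape.

2. **Point selection.** Curves that flatten at one equivalent will be constrained through the ligand-free Tm (T₀) and the first saturated point. Later points will be shown but excluded from fitting. Curves that keep rising will be fitted in full. Covalent binding rules out anchoring, as does a plateau starting well above one equivalent, which will prompt a solubility check.

3. **Model.** Calculations will use kelvin and molar units:

   Lt = [Ku(Tm) − 1][Kd(Tm) + Pt/(2Ku(Tm))]

   Ku(T) = exp(−ΔGu/RT)

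   ΔGu = ΔHu(1 − T/T₀) + ΔCp[T − T₀ − T ln(T/T₀)]

   Kd(T) = Kd(Tr) exp[(ΔHb/R)(1/T − 1/Tr)]

   Lt and Pt denote total ligand and protein, R is the gas constant, and Tr is 310.15 K. Unfolding enthalpy ΔHu, heat capacity change ΔCp and binding enthalpy ΔHb will be fixed.

4. **Weaker binding.** Each titration will be repeated at pH 5.0 and analyzed with that condition's own T₀ and unfolding parameters.

5. **Acceptance.** Both estimates will be converted to intrinsic constants:

   Kd,int = Kd,obs/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))]

   The sulfonamide's pKa is pKs, and that of zinc-bound water is pKz. Pairs agreeing within about twofold, the assay's uncertainty, will count as supported. Others will be reported as unconfirmed.

6. **Independent check.** We will perform titration calorimetry where affinity is nanomolar, starting at pH 10, and compare intrinsic values. Neutral-pH isotherms would be too steep to yield Kd.

**Limitations.** Anchoring is empirical and sparsely validated, and its kinetic explanation is untested. Agreement across pH will establish consistency only.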